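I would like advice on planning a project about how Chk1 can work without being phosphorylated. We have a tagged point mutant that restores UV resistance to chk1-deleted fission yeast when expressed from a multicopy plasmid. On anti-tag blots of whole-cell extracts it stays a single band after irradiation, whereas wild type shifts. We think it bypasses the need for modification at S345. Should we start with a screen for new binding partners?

Hold the screen until you know whether there is a bypass to explain. Multicopy expression reduces the fraction of Chk1 that shifts, and your mutation could lower it below detection while leaving enough for survival. The wild-type lane cannot exclude that, and the good survival is itself a reason to suspect a missed signal.

1. Prepare untreated and irradiated mutant, wild-type, S345A and empty-vector cultures. Give 100 J/m² on filters, then return the cells to medium for a time that gives strong wild-type phosphorylation.
2. Bead-beat in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, plus orthovanadate and protease inhibitors. Clear at low speed.
3. Rotate 10 mg of protein in 500 µL with mouse anti-tag antibody for one hour at 4°C, having titrated the antibody by Chk1 depletion. Add 50 µL of protein A beads for a second hour.
4. Wash three times with lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.
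5. Load 55 µL on each of two 8% gels. Probe one blot for fission yeast Chk1 phospho-S345 and the other with rabbit anti-tag antibody.

A reproducible induced phospho-band, however faint, means that the mutant is phosphorylated and removes your present argument for a bypass.

If the band is absent, recovery is comparable to wild type, wild type responds and the negative controls are blank, you have "no detectable S345 phosphorylation." Poor recovery means repeating the experiment. The false-negative rate is unknown, so dilute the wild-type eluate to see how weak a signal you can detect. Other sites remain untested.

Before committing to the screen, also integrate the allele and retest survival, because multicopy rescue can disappear at single copy. Adding S345A to your mutant will test directly whether it still needs that residue.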